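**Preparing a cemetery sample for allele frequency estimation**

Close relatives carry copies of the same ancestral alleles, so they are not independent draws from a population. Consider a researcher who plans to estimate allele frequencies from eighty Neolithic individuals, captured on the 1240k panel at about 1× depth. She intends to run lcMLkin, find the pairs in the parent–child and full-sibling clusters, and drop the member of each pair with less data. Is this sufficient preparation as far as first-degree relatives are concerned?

A family tree drawn hastily from these clusters could put a parent in the same generation as their child. At this depth, lcMLkin now and then assigns such a pair to the sibling cluster, even when both individuals exceed 500,000 SNPs. Work that assigns generations therefore calls for a look at sharing along the chromosomes.

This researcher, however, is only deciding whom to exclude. Siblings are first-degree relatives, as are parent and child, and her rule treats them identically. Moving a pair from one cluster to the other would remove the same person and leave every allele frequency unchanged. Further work to distinguish the two relationships would gain her nothing.

She should pool both clusters into a single list of first-degree pairs. For each pair whose members are both still in the sample, she removes the individual with fewer covered SNPs, continuing until no listed pair remains intact. She then records the exclusions as first-degree relatives and estimates the frequencies from the retained individuals, as planned.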